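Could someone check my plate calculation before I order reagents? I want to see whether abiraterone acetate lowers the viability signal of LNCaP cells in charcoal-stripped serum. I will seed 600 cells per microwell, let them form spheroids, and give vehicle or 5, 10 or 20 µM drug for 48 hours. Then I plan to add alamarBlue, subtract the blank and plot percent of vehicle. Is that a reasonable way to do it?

An alamarBlue reading depends both on how many viable cells are present and on how much dye each one reduces. It misleads when a drug increases the second quantity. That happens in androgen-deprived LNCaP and C42B monolayers, where abiraterone acetate raises fluorescence even though DNA and ATP stay flat or edge down. For those cultures, you would estimate cell number from DNA.

You are treating 600-cell spheroids, however, and the rise does not occur in that format with this drug in either line. Your calculation is reasonable, and I would run it like this.

1. Seed evenly, with the same number of spheroids in every well. Check that they are similar in size before dosing, since starting differences carry through to the final reading.

2. Give every well the same final solvent concentration. Use several wells per dose and spread the doses across the plate, so that position does not get confused with treatment.

3. Include wells containing medium without cells, to provide the background reading.

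4. At 48 hours, add alamarBlue to 10% of the final volume, taking care not to disturb the spheroids. Incubate all wells for the same time, short enough that the vehicle signal is still in the linear range.

5. Read fluorescence at about 560 nm excitation and 590 nm emission, keeping the gain constant.

6. Calculate percent of vehicle as 100 × (treated − blank) ÷ (mean vehicle − blank).

7. Repeat with independently prepared cultures. Average the wells within each experiment, then plot the mean and spread across experiments, because wells on one plate are only technical replicates.

Read the curve in the ordinary way. A reproducible fall means that the drug lowers the viability signal, and a flat line means no detectable effect over these doses at 48 hours. Order the alamarBlue and go ahead as planned.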